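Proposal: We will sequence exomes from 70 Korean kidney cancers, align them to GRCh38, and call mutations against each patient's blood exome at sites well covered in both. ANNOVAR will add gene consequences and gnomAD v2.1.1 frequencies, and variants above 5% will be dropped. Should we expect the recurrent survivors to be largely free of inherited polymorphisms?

Review: I paused at the frequency filter, since excluding whatever a catalogue lists lets through whatever it omits. This older release lacks some very common alleles on GRCh38. In tumor-only work they can pose as recurrent mutations, so absence cannot be read as rarity, and current exome, genome and local databases must be combined.

That failure, however, requires the catalogue to be the only barrier to inherited variants. Here each tumor is compared with its owner's blood. An inherited allele appears in both and is rejected whether or not gnomAD lists it. Yes, expect few polymorphisms among the survivors, and run the paired analysis as written.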